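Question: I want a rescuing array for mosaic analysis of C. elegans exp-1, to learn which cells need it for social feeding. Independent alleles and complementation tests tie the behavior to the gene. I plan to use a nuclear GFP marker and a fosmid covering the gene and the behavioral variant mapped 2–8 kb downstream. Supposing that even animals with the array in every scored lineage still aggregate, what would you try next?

Best answer: Most people would suspect a background mutation, but your independent alleles and complementation tests deal with that.

I would question the assumption that covering the variable part of a locus covers all its working parts. Sequence that is identical in both parents gives no mapping signal, however indispensable it is. Your fosmid can therefore contain the variant and still be inadequate. Animals would aggregate whichever cells kept the array, and the mosaics would tell you nothing about where the gene acts.

For exp-1 social behavior, rescue takes DNA well beyond the mapped interval. Expect single fosmids to fail, and use an overlapping pair spanning about 70 kb, with 26 kb upstream and 40 kb downstream. The extra DNA probably provides distant enhancers or surroundings that resist silencing, and not all of it is necessarily required.

Start with that pair, at about 10 ng/µL each, plus your marker. Make single-fosmid and marker-only lines in parallel, and assay at least three lines per mixture three times. Once the pair rescues, shorten it from each end, and check that disrupting exp-1 abolishes rescue, since other genes come along. Collect mosaics only from a line that restores the social phenotype.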